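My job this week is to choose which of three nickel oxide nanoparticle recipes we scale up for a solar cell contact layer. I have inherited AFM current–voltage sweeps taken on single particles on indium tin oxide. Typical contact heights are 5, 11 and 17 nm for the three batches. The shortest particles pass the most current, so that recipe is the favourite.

I could end up choosing whichever batch lets the tip closest to the substrate. Leakage can masquerade as conduction out to around 20 nm, though other labs sometimes find far less, so ours needs checking.

Before ranking anything, I will run gold and insulating particles across these heights with the same substrate, tip type and settings. Plotting near-zero slope against measured tip height will show where the insulator goes silent while gold keeps conducting. Only readings above that point can inform my choice. For batches below it, I will request thicker, continuous films.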